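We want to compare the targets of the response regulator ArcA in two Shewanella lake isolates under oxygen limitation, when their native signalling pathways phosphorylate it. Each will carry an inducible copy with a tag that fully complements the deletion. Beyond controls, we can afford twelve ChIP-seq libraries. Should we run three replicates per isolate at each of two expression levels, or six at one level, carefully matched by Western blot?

Tag interference would be most people's first worry, but full complementation answers that. What neither design fixes is the activating step, which each isolate performs for itself. When such a step differs between backgrounds, it biases every replicate alike, and repetition only makes the misleading difference look more convincing.

With the streptococcal regulator CovR, the phosphorylated share can differ roughly fivefold between strains. That can conceal promoter sites where phosphorylation is low, and other sites where it is high. If ArcA behaves similarly, six replicates at equal abundance could persuade you that its targets have diverged when only its activation has. Reports from different labs disagree, and the two-dose evidence is thin and correlational, so you'll need to check this for ArcA.

Take the two-level design, which lets you do so. Use a low dose that restores regulation and another about four times higher, in both isolates. Save cold, unboiled extract from each condition for Phos-tag gels, and divide shifted signal by shifted plus unshifted signal to get the phosphorylated fraction.

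Apply the same peak thresholds throughout, accepting a site as shared when each isolate passes at either level. The length of a peak list won't tell you activity, so plot enrichment site by site, with promoters and non-promoters in separate panels. Read those plots beside the measured fractions before calling anything isolate-specific, even a site missing at both levels.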